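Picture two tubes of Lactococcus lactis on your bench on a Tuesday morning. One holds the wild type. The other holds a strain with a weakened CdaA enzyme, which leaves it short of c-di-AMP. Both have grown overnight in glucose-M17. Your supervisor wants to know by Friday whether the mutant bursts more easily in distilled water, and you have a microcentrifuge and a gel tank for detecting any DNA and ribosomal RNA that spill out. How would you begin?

Begin by changing the broth. If you harvest those tubes, both strains may hold together, because glucose-M17 growth can disguise this weakness. So can heart infusion or added salt. Instead, dilute each a hundredfold into unsalted glucose-yeast extract broth, grow to an optical density around 0.5, wash, add water, spin promptly and run the supernatant. Now expect brighter mutant bands. Grow a salted mutant culture alongside, solely to show rescue. We suspect that growth sets turgor, but the evidence is slim, so compare the broths with your own strain.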